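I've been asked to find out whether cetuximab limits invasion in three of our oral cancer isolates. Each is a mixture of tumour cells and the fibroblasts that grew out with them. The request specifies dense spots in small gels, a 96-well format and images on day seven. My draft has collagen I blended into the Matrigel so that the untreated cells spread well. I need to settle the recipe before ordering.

The collagen has to come out of my draft. Oral tumour cells and their fibroblasts, crowded inside a small gel with added collagen, contract it to the point of breakdown in five days or so. I'm imaging on day seven, and I could end up crediting cetuximab for a spot that shrank with its gel.

I still need controls that invade, and Matrigel with our everyday serum medium won't give me those. The feed will have to do that job. I'll order complete Endothelial Cell Growth Medium 2 and mix it in equal parts with DMEM/F12 plus 10% serum conditioned by cancer-associated fibroblasts. The isolates will be expanded in this as well, since the endothelial medium alone gives fibroblast-free spheroids on plastic.

Each well gets 30 µL of pure Matrigel at 4 mg/mL, two hours to set, and then 5,000 cells on a single surface point. That arrangement supports a week of invasive growth without losing the gel. I'll run antibody and control wells on it and keep the day-seven endpoint.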